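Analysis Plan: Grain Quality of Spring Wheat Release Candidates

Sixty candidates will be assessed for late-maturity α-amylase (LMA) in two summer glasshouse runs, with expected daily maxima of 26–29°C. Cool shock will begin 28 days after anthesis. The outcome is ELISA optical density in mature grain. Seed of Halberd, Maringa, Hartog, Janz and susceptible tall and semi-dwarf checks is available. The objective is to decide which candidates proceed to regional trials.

The usual cutoff comes from tall resistant standards, but their 7B (LMA-1) resistance may not withstand a summer shock, which would inflate the cutoff and clear susceptible candidates. Hartog and Janz, which typically remain low after induction, are therefore designated as negatives.

**Run acceptance.** All checks will have shocked and unshocked replicates. Both negatives must remain close to their unshocked levels, and shocked susceptibles must lie clearly above them. Runs failing either condition will be repeated.

**Classification.** Within each accepted run, the cutoff will equal the shocked negatives' mean log optical density plus three standard deviations, subject to local validation. Marginal failures among tall candidates will be retested.

**Local evidence.** Because support from other laboratories is inconsistent, we will report the shock responses of Halberd and Maringa separately, alongside the recorded temperature drop.

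**Confirmation.** Warm growth suppresses LMA in semi-dwarfs, yet can increase it and change rankings once a shock follows. No candidate will be dropped on summer results without an unshocked test at 22–23°C by day and 15°C overnight.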